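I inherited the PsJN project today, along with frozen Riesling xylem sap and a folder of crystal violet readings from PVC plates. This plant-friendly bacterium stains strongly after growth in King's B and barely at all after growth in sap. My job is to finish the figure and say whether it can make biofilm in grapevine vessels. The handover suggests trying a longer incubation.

My first thought is hunger, but that assumes growth is the only limit. What would these cells hold on to in a vine? They would have cellulose-rich walls, and I am offering plastic. Sticking in King's B doesn't show that PVC works in sap. I could be writing up a false negative.

So I'll change the surface first, using carboxymethyl cellulose coupled to dopamine with DMTMM, then dialyzed and dried. I'll switch to glass because the coating is untested on PVC. Wells get 0, 5, 10 or 20 mg/mL with 20 µL of 1 M NaOH per mL, a night at 37°C and three rinses. Calcofluor White will tell me whether it took.

Both media go on every surface, at OD600 0.1 for 24 hours at 28°C. I need growth readings to check hunger, and uninoculated twins because crystal violet may stain the coating. Then I'll measure percentage coverage across ten fields, repeating with fresh cultures.

A severalfold gain is plausible but unproven for PsJN. My bare wells will settle that.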